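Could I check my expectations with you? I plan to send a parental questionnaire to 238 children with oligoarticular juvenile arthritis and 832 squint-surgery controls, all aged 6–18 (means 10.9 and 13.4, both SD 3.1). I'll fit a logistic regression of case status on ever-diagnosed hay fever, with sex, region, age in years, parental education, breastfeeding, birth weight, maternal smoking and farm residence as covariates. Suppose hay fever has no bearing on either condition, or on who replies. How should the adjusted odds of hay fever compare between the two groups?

Your controls are 2.5 years older, so they have had longer to acquire a diagnosis, and crude hay fever odds will probably be lower in the arthritis group. Could some of that survive adjustment? It would need poor age overlap or a badly misspecified age term. Your groups overlap substantially, and whole years are fine enough for a slowly accumulating diagnosis. Also, with equal SDs and roughly bell-shaped distributions, the log odds of being a case is nearly linear in age, which is what you are fitting. Any leftover bias should be tiny beside sampling error. Expect essentially equal adjusted odds, with an odds ratio near 1.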